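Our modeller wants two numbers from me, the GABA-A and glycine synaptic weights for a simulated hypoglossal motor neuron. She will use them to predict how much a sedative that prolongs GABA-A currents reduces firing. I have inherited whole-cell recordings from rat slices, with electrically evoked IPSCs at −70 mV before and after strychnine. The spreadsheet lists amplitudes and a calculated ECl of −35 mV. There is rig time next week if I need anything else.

Two chloride-permeable receptors in one dialysed neuron need not share a reversal potential. GABA-A and glycine responses can change sign 10–15 mV apart, and as far as roughly 30 mV below the Nernst prediction. Dividing both amplitudes by a 35 mV driving force could therefore spoil her weights. If GABA actually had only 7 mV, its weight would be five times too small, and the sedative could look nearly inert.

So I will use the rig time to get a current-voltage relation for each component in each neuron.

1. With caesium and QX-314 inside and excitation blocked, I will apply 800 ms steps from −105 to +15 mV in shuffled 10 mV increments, stimulating at 600 ms. I want four repeats, with trials 10 seconds apart.
2. I will repeat this in strychnine, then with gabazine added to verify that nothing remains.
3. To remove leftover voltage-gated current, I will subtract a cubic fitted to the surrounding baseline, leaving about 100 ms of response out of the fit.
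4. I will average each response 4–20 ms after stimulus onset.
5. I will calculate V = command − junction potential − total current × uncompensated series resistance.
6. I will fit splines. The strychnine curve represents GABA, and subtracting it from control at equal corrected voltages leaves glycine.
7. Zero crossings will give reversals, and slopes at −60 mV will give conductances, from which I get each cell's g_GABA/(g_GABA + g_gly).

Current ratios at +15 mV should roughly agree with the conductance ratios, provided both reversals are far away. The evidence for separated reversals is mixed and their cause unsettled, so my curves must show whether it happens here.

She will get each conductance with its own reversal, plus the stimulus and averaging window so she can match them. I will warn her that somatic measurements can undercount distant synapses.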